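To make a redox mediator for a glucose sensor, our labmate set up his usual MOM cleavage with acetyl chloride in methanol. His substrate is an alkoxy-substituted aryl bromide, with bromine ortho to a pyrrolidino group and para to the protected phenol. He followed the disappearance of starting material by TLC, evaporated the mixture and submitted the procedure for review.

Repeat this with acetyl bromide. Acetyl chloride generates HCl, which can debrominate this electron-rich ring or substitute chlorine, and TLC may miss both. HBr probably succeeds because released bromine can reattach.

Add 4 equivalents slowly to the substrate in dry methanol (0.1 M, −60 °C). After 30 minutes, stir at room temperature for about 12 hours, then evaporate to isolate the hydrobromide. Evidence is sparse, so start small and examine both batches by LC-MS for impurities 44 (chlorinated) and 78 (debrominated) units below the product's ⁷⁹Br ion.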